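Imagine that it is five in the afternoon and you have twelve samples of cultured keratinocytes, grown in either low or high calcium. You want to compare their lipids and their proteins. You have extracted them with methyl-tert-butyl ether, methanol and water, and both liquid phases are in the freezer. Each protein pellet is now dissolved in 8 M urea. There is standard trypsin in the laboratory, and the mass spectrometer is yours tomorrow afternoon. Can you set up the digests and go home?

Before you answer, ask what state the protein is in when the enzyme meets it.

There is a combined extraction in which a night at room temperature costs you. When butanol and acetonitrile aggregate protein onto silica beads, and you digest it right there, you can miss a fifth or more of the proteins you would see with heat-stable rapid trypsin at 60 °C for 40–60 minutes. You may not notice, either, because the peptides you do recover are very well cleaved.

Now look at our twelve tubes. The pellets have been dissolved in urea. The protein is in solution, with no aggregate stuck to beads, and ordinary overnight digestion works well on it. So yes, set it up and go home.

Let us walk through it. First, measure the protein and take the same amount from each sample, say 100 µg. Second, reduce and alkylate the cysteines as you normally would, for example with 5 mM TCEP and 20 mM chloroacetamide. Third, add seven volumes of digestion buffer at about pH 8, which brings the urea from 8 M down to 1 M. That is the step you must not forget, because concentrated urea disables trypsin. Fourth, add standard trypsin at one part to fifty, which here means 2 µg. Fifth, leave the tubes at room temperature, around 23 °C, for about 14 hours. In the morning, acidify with trifluoroacetic acid, desalt and take them to the instrument.

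When the data arrive, make your usual checks. See how many proteins and peptides you identified, how much of each sequence you covered and how well your replicates agree, and then glance at the missed cleavages. Nothing about these samples calls for a special enzyme or a heated shaker, and you can go straight on to asking what calcium did to the cells.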